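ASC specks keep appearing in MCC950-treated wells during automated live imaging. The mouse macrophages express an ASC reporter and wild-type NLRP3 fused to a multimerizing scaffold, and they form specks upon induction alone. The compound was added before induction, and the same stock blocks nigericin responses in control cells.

Titrate CY-09 (1.5–6 µM) and oridonin (0.5–2.5 µM) before calling these specks NACHT-independent. Scaffolding can itself cause MCC950 resistance, probably by loosening the closed NACHT conformation, and early dosing does not overcome it.

Score speck-positive cells as a percentage of the vehicle value, using doses that leave trimerized pyrin domain specks intact. Image a Walker A mutant of the fusion too. If the drugs and the mutation both suppress specks, NACHT is still required. If neither does, suspect direct pyrin domain clustering. Evidence covers few constructs, so verify yours.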